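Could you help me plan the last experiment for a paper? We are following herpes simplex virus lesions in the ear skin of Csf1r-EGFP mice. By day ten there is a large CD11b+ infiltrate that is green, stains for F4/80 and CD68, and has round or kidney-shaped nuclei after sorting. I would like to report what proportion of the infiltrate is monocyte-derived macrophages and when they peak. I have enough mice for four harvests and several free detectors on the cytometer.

Give two of those detectors to Ly6G and Ly6C, because that choice could change your main conclusion. Infected skin can contain Ly6G+ cells, probably of non-monocyte origin, that match everything you describe, including the nuclei. Although we expect Ly6G+ cells to come first, these can rise from about day five and outnumber monocytes after the first week. Your present panel could thus inflate the early macrophage count slightly and create a false peak later.

1. Harvest on days two, five, eight and ten so that you can see a change in the dominant population.
2. Detect Ly6G with clone 1A8 in the same tube as Ly6C and your current markers. Avoid Gr-1, which sees both antigens.
3. Select single CD11b+ cells and dump CD19+, CD90+ and NK1.1+ events. Two cells stuck together can pass for one with a mixed phenotype.
4. Draw the Ly6C+Ly6G− and Ly6C+Ly6G+ gates first. Then inspect GFP, F4/80 and CD68 within each, using fluorescence-minus-one controls, including infected nonreporter skin for GFP.
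5. For each harvest, calculate the maximum monocyte/macrophage share as 100% minus the Ly6G+ percentage. If 60% were Ly6G+, for example, at most 40% could qualify, and that would still include any dendritic cells and eosinophils.
6. If possible, repeat a late harvest in CX3CR1-GFP mice. These must be separate animals because both reporters are green. A negative subset is unlikely to descend from monocytes. Do not rely on CD115 antibody, which can fail on digested inflamed skin.

Write "predominantly monocytes/macrophages" only where most cells carry your markers and are also Ly6G−. Call the others "Ly6C+Ly6G+ myeloid cells" if that is their phenotype, since it does not prove they are classical neutrophils or suppressor cells.

The complete pattern rests on a single viral model, and yours may differ. If you find few Ly6G+ cells, your original interpretation stands.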